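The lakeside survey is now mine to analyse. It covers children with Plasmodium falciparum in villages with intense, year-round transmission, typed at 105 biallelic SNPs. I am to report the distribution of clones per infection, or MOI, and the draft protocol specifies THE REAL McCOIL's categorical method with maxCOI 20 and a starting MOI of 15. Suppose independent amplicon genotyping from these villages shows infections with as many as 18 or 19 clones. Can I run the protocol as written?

These settings make me pause, because of what they do in simulated low-transmission P. falciparum populations. There, a cap of 20 and a start of 15 give some single-clone samples estimates in the teens despite no heterozygous calls, and mean MOI is inflated. A cap matching the true maximum is more accurate, which is why I would begin with a smaller, locally realistic one at low or moderate transmission.

But these villages have intense transmission, and a separate assay puts the most complex infections close to 20 clones. Here, 20 is the realistic cap. A tight one would cut off real values and flatten the upper end of the very distribution I am supposed to describe. Since the evidence comes from independent genotyping, I am not using the model's own output to justify its limit.

So the work goes ahead in the ordinary way.

1. I will code each SNP in each sample as homozygous, heterozygous or missing.

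2. I will run the categorical method with maxCOI 20 and the starting MOI of 15, which lies within the cap.

3. I will compare each estimate from the final run with that sample's number of heterozygous calls. Large overestimates of one- or two-clone infections also occur in high-transmission simulations, so this routine look is still worthwhile. Samples with no heterozygous calls should be at about 1, and I will flag any far above that as likely artifacts. An estimate in the teens from a heavily heterozygous sample doesn't earn that flag.

4. I will summarize the distribution, noting that the method tends to overestimate moderately mixed infections at high transmission.

5. I will record the cap and starting value in the report, with the amplicon evidence as my reason for the cap.

The protocol suits this site, and I am keeping maxCOI at 20.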